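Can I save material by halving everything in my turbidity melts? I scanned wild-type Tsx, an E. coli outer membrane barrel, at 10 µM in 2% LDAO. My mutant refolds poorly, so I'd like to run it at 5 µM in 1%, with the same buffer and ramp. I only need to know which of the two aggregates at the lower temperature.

Yes, provided you rerun wild type at 5 µM in 1% too. Halving both can itself lower the midpoint, making your mutant look worse. Losing detergent seems to cost more than diluting protein gains, even with micelles to spare.

This isn't established for every barrel, so check with wild type. Scan 5–25 µM at a constant 1% LDAO, then 0.5–4% LDAO with protein scaled proportionally. Do both, as the midpoints can move in opposite directions. Confirm folding at your chosen condition and compare the two proteins only there.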